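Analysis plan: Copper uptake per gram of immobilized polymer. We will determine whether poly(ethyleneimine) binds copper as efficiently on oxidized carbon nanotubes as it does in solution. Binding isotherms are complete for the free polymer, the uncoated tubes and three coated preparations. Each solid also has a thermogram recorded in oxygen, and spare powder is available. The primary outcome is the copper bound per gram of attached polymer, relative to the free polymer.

The outcome is divided by polymer mass, and the only estimate in hand comes from heating a polyamine on combustible tubes in oxygen. Such tubes appear to burn with the coating at temperatures they withstand alone. Even a blank-corrected thermogram could double or triple the denominator, making fully active polymer seem only half or a third as effective.

Polymer mass will therefore come from CHN analysis. We will submit replicates of the washed, dried preparations, the starting tubes and the same polymer lot, none exposed to copper. Their nitrogen percentages give the polymer fraction, f = (N_coated − N_tubes)/(N_polymer − N_tubes), provided that binding leaves the polymer's composition unchanged.

With q as uptake per gram of solid, uptake per gram of polymer will be [q_coated − (1 − f) × q_tubes]/f, assuming additive binding. We will calculate it only where the nitrogen increase clearly exceeds replicate variation.

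Because evidence for early burning is limited and indirect, we will check each preparation for thermal loss well beyond its polymer content plus the tubes' expected share. No fixed correction factor will be applied.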